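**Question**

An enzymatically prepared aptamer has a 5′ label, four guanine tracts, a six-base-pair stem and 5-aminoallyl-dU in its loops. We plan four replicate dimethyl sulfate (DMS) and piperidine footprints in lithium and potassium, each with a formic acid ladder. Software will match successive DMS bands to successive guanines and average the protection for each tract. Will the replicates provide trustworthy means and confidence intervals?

**Model answer**

The analysis assumes one class of product from a reactive treatment of an unconventional molecule. If other bonds also break, the procedure generates additional signals every time, and replication cannot remove them. Mass spectrometry offers a comparison: a usually mild ion source fragments small ketones in very dry gas, probably through more energetic proton transfer, so its peaks no longer mean what the operator expects.

Here, each band from aminoallyl-dU would advance the software's later assignments by one guanine toward the 3′ end. A persistent loop band averaged into a protected tract would lower its apparent protection. The intervals could be narrow around incorrect means.

Aminoallyl-dU is in fact cleaved in both reactions. This is an empirical finding with limited support and no known mechanism. Before pooling anything, give the software A, G and aminoallyl-dU as ladder positions, and G and aminoallyl-dU as DMS positions. Verify the assignments against a distinctive cluster on each gel. Subtract background, normalise to total lane signal, and calculate 1 − (potassium intensity / lithium intensity) for guanines alone. Only those values should enter the replicate averages.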